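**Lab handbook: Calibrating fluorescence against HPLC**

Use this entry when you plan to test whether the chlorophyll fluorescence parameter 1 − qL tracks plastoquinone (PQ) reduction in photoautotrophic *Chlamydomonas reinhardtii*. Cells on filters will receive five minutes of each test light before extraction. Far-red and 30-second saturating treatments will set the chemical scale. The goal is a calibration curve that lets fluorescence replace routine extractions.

1. Test the top of the chemical scale first. Divide each replicate culture between two filters, handled for equal times. Give one the saturating treatment and the other five minutes of your most reducing light. In these cells, saturation reduces about half of total PQ, even with DBMIB blocking plastoquinol (PQH₂) oxidation, whereas five minutes of weak white light favoring photosystem II reduces roughly two-thirds.
2. Calculate F = PQH₂/(PQ + PQH₂) for each filter. Consistently higher values under the test light mean that the reference is no upper limit.
3. As a first remedy, try plotting fluorescence against F, because F needs no references. It includes stored PQ, so that axis does not represent the photoactive pool alone.
4. Make a second plot against 100 × (F − F_ox)/(F_red − F_ox), where F_ox is the far-red value and F_red the saturating value. This shows where samples lie relative to the references.
5. Keep every point above 100 in the fit. Clipping would create a plateau that you could mistake for disagreement between the methods, so calibrate against the values as calculated.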